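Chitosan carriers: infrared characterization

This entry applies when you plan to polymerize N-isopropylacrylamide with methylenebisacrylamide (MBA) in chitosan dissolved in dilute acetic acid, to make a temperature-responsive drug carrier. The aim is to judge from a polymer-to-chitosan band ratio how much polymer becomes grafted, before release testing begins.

Compare separated and unseparated portions first. In cellulose/DMAc/LiCl, DMAEMA/MBA can form microgel that outlasts washing and dominates the polymer signal, so chitosan deserves checking.

1. Precipitate half a small sample directly, as your reference.
2. Dilute the remainder fivefold with its own solvent, keeping chitosan dissolved.
3. Centrifuge and filter before precipitating, to remove coarse particles. Try the cellulose settings: 1,448 × g, 10 minutes, 10–16 µm sinter.
4. Wash, dry and scan both identically, so differences reflect separation. Leftover signal need not mean bonding.
5. Skip separation if ratios match and the filtrate is particle-free under dark-field microscopy. If the ratio drops sharply, separate every batch.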